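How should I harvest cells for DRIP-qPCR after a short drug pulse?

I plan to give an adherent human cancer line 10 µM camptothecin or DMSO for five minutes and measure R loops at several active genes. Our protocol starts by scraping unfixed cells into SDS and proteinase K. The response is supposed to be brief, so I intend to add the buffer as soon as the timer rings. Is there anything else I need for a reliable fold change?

Lysing when the timer rings would make your fold changes too small, and some responding genes could look unchanged.

Camptothecin holds topoisomerase I (Top1) on DNA with one strand cut, close to the induced hybrids. SDS denatures the enzyme before it can close that cut. The permanent nick probably lets the neighboring hybrid unwind during extraction. DMSO cells have few such nicks, so handling both dishes alike does not cancel the loss.

**Give the cells about 15 drug-free minutes to reseal their DNA before lysis.**

1. At five minutes, aspirate the medium and rinse with warm PBS.
2. Add prewarmed drug-free medium and incubate at 37°C for 15 minutes. Time every dish identically, including DMSO.
3. Aspirate, add SDS/proteinase K buffer at room temperature, and scrape.
4. Continue your DRIP protocol, adding a hybrid-containing spike-in before immunoprecipitation.
5. Divide each gene's percent input by the spike-in's percent input, then divide treated by DMSO. Report both the pulse and recovery times.

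Keep your RNase H control, but neither it nor the spike-in can reveal hybrids lost during extraction.

The nick explanation is inferred, and the timing rests on limited evidence from selected loci in cancer lines, so check it in your cells. Harvest dishes with and without recovery, expecting larger gains with it. In parallel dishes, measure trapped Top1 by lysing in 1% SDS without proteinase K, sonicating, and precipitating on ice with 0.1 volume of 2.5 M KCl. Wash and deproteinize the pellet, then quantify the same genes. If enrichment remains after recovery, try further intervals and take the shortest that approaches baseline, because hybrids may decay too.

Finally, confirm that the gains existed before washout by crosslinking at five minutes and performing R-ChIP, which pulls down catalytically inactive RNase H1. Use that assay whenever exact timing matters.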